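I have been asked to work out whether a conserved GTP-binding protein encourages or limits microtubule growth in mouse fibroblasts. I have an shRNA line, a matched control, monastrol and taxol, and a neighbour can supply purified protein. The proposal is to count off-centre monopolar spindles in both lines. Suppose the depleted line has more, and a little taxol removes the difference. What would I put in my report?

These counts arise because monastrol keeps the poles from separating, leaving one aster whose symmetry depends on microtubule dynamics. Lopsidedness that taxol corrects is associated with faster plus-end growth, so my instinct would be to write "limits". But HeLa cells lacking DRG1 look just like that, and DRG1 helps microtubules assemble. I could get my protein backwards.

That example is from HeLa rather than mouse cells, and findings vary from lab to lab, so I need my own check. I'll image EB3 in mitotic cells of both lines in one session and compare comet speeds. Unless depletion makes them faster, I'll drop the faster-growth reading.

Speed still won't tell me what the protein itself does. For that I'll see whether it polymerises tubulin that stays soluble in buffer and BSA controls, and use more tubulin, enough for controls to assemble, to look for inhibition. I'll also test cold protection and follow spindle regrowth after an hour on ice, starting at time zero. My report will say "affects spindle dynamics" until tube and cell assays point the same way.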